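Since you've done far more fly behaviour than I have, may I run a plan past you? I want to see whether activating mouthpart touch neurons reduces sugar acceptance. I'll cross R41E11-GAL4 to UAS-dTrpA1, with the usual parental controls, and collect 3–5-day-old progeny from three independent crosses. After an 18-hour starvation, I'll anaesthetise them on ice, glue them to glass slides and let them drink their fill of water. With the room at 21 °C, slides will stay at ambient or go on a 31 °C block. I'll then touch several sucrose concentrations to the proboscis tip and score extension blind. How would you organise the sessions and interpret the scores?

Warming opens dTrpA1, but it can also change taste responses and thirst. The parental controls experience the same warming, so this would obscure the answer only if it drove their responses to floor or ceiling. Brief exposure to 31 °C across several sucrose concentrations is unlikely to do that. The flies may also sit slightly cooler than the block, but they would need to be roughly five degrees cooler to miss activation, which a thermocouple at fly height can readily exclude.

The plan can proceed. Allow one to two hours of humidified recovery after mounting, and interleave genotypes, crosses and temperatures at a consistent time of day. Give each heated slide the same few minutes to equilibrate, and confirm water satiation at the test temperature. Present ascending concentrations with a light, uniform touch, prevent ingestion, and rinse between trials, excluding persistent water responders by a preset rule.

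Plot the fraction extending against concentration and test the genotype-by-temperature interaction, accounting for repeated trials per fly. A larger drop at 31 °C in experimental flies than in both parental controls, probably clearest at intermediate concentrations, means that activating R41E11 neurons reduces sugar acceptance. Preserved extension to strong sucrose argues against motor impairment, while equal shifts in all genotypes indicate temperature alone.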